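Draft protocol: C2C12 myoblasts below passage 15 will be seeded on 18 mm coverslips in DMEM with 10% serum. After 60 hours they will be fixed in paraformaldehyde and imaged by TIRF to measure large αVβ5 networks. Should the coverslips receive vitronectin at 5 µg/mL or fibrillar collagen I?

Comments: One option is attractive because it binds the receptor, but the protocol depends on speed of assembly. That can't be read from binding, and has to be observed. Here the ligand, vitronectin, needs about ten days to yield large networks, so fixing at 60 hours would waste the batch. Collagen needs one to three days. The difference is unexplained and not yet quantified.

1. Choose fibrillar collagen I, confirming it against vitronectin in a 24, 48 and 72 hour pilot.
2. On ice, mix 3–4 mg/mL collagen, 10× DMEM and 10× reconstitution buffer at 8:1:1, and check for pH 7.4.
3. Spread very thinly, polymerize for 30 minutes at 37 °C in 5% CO₂, and seed while wet.
4. Outline networks with αV and stonin1, because most of their area has no clathrin.
5. Measure clathrin plaques separately within those outlines.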